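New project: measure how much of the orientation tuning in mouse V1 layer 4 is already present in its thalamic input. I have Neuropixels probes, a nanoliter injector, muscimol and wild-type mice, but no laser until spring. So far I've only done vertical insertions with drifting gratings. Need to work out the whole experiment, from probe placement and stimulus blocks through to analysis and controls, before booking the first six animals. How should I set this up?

I'd record thalamic axons in layer 4 and measure their tuning before silencing cortex, because muscimol can remove most of their firing too. Axon yield and suppression vary between preparations, so check both in two pilot animals. This measures individual inputs. Their summed tuning within a cortical cell needs whole-cell recording.

1. Insert tangentially along V1 layer 4, since vertical tracks may catch fewer axons. Map receptive fields, and locate layer 4 from early flash-evoked responses, verifying with DiI. Settle for 30 minutes.

2. Show 12 directions at about 0.04 cycles/degree and 2 Hz, with 20 randomized two-second repeats and blanks. Track pupil and running.

3. Inject 100 to 200 nL of roughly 2 to 5 mM muscimol with dye, 300 µm away, over five minutes. Wait 20 to 30 minutes, confirm that somatic spikes have stopped, and repeat the stimuli. If possible, finish with tetrodotoxin in dLGN (100 nL, 100 µM), which should silence thalamic axons.

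4. Sort the whole session together, keeping small, multipeaked clusters. Identify putative axons by a brief spike followed by a slow, widespread peak in the multichannel average, plus residual firing beside nearly silent neighbors. Short latencies and strong modulation at the grating frequency add support, but survival alone proves little.

5. Compare their baseline tuning with baseline layer 4 cells using one minus circular variance, for both mean rate and F1. Summed input can be tuned in F1 even when individual axons aren't. Use shuffle controls and treat animals as replicates.

Give the remaining four mice saline first, then muscimol, and check spread histologically. If axons are scarce, record retinotopically matched dLGN, which also reveals the effects of losing feedback. For spring, plan whole-cell recordings with optogenetic silencing, ordering PV-Cre mice now.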